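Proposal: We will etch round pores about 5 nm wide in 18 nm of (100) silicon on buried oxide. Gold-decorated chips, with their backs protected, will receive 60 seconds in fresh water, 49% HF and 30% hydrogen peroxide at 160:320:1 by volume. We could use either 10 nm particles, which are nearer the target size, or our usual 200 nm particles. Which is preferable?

Review: The obvious fear is that big particles make big holes, but yours are eleven times the film thickness, well into the range where pore size limits itself.

I paused instead over the single, fixed reaction strength, because overfeeding a process can spoil its product. In long DNA amplifications, for instance, building in more dye-binding sites can yield less light, probably through crowding. The equivalent here requires ample oxidant. Near 150 mM peroxide, 200 nm gold skates sideways and slits thin films even in HF-rich baths, probably because oxide blocks it from below.

Your recipe, though, dilutes the peroxide stock 481-fold, to about 20 mM in 19 M HF. Those are just the conditions in which large particles detach and leave round pores of 4–5 nm. The small particles would sink through and leave about 11 nm. Use your usual 200 nm gold, with the bath unchanged.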